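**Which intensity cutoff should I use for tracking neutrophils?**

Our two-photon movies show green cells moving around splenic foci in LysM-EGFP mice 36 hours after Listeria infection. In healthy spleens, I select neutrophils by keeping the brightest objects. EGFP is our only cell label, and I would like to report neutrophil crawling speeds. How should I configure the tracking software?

**Best answer:** Probably no cutoff will work. Neutrophils outshine monocytes at rest, but their EGFP levels largely overlap in established splenic Listeria infection because reporter expression depends on cell state. Your brightest tracks can include both, so report them as myelomonocytic cells. Evidence on timing is thin, so check matched 36-hour and uninfected spleens by flow cytometry, defining the subsets with CD11b, Ly6G and Ly6C before comparing EGFP. To attribute speeds to neutrophils, add an independent label or use a depletion whose selectivity you have confirmed with surface markers.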